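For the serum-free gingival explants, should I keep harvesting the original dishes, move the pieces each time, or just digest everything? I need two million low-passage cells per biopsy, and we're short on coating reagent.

I'd take one good harvest from the original dishes and expand it, moving the pieces once as a backup. Trypsin or TrypLE may strip the coating and serum-free medium does little to replace it, so don't count on repeat harvests without spending more reagent.

1. Start 1 to 2 mm pieces close together in a 35 mm dish or six-well plate to save coating. Remove the epithelium first if you want fibroblasts.
2. When outgrowth is substantial, usually at two to three weeks, move the pieces to one small, freshly coated well before adding enzyme. Keep the medium shallow until they attach.
3. Lift the outgrowth with TrypLE for 3 to 5 minutes, dilute, spin and reseed at about 5,000 cells per cm² on fresh coating.
4. Passage at 80% confluence. From 250,000 cells you need only three doublings, usually one or two passages.

If you'd rather leave the pieces in place, rinse and recoat around them after each harvest. For fibronectin, use 10 µg/mL in PBS, about 1 mL per 35 mm dish, for 30 minutes at 37°C, then feed. The benefit is uncertain for gingiva, so compare regrowth with a well you only refeed.

Spend your coating on the expansion flasks, and try half your usual concentration in a spare well. Collagen I or gelatin may be a cheaper substitute if animal products are acceptable, but check attachment in your medium.

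Digestion is better if time is tight or pieces won't attach. Use about 2 mg/mL collagenase I for one to two hours at 37°C, but expect more variable survival without serum, and you'll still need coated flasks.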